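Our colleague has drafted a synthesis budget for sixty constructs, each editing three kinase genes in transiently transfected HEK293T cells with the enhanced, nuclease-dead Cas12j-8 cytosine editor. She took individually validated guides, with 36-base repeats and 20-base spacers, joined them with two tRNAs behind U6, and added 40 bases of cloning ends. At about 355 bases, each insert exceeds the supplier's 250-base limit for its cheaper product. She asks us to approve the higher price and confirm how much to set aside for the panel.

Engineered Cas12j-8 base editors with a dead RuvC site can use a three-guide array containing only repeats and spacers in HEK293T cells, with editing close to that of single guides. The budget therefore probably pays for unnecessary sequence. Her design is understandable, because Cas12j does require RuvC to process arrays in vitro. That requirement does not translate into a need for tRNAs in these cells, and editing also continues without a 3′ HDV ribozyme. Settle the design before approving the money.

First, keep the enhanced editor, since wild-type versions are weak even with one guide.

Second, redraw each cassette as U6, repeat, first spacer, repeat, second spacer, repeat, third spacer and terminator, reusing the validated parts.

Third, recalculate the length as guide number × (repeat + spacer), plus about seven bases for initiation and termination, plus cloning ends. Here that is 3 × 56 + 7 + 40 = 215 bases, which qualifies for the cheaper product.

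Fourth, pilot a few trios, because this behaviour is known for very few spacer combinations and its mechanism is unexplained. In replicate wells, compare each array with its guides delivered singly and as a three-plasmid mixture. Use the same amount of editor and the same total guide DNA throughout. For every site, divide editing from the array by editing from each control at the same base.

Fifth, accept arrays that equal their mixtures within replicate variation. Where both fall below the singles, investigate guide dose or competition for the editor. Where only the array falls short, try a different order, a terminal repeat or a 3′ ribozyme, and then internal processing elements. These are possibilities to test, and her original layout remains one of them, since tRNAs are not known to harm editing.

Provisionally budget for sixty inserts at the lower price, the pilot and a reserve for redesigns. Release the full order once the pilot passes.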